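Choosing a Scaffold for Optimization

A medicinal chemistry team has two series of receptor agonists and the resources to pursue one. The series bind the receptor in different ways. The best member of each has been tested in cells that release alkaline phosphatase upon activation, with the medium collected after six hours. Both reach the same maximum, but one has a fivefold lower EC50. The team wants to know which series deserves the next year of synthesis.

A fivefold lead at one endpoint is a weak basis for this choice. Released enzyme accumulates, so an early collection rewards the compound that starts first. A slower rival may continue to gain potency for hours, enough to erase a small deficit or greatly enlarge an existing lead.

The team should obtain matched, complete curves at six hours and the next day, with both plateaus defined and dilutions that allow a 100-fold shift. For each compound, dividing the early EC50 by the late one gives its shift, S. The ratio EC50_B/EC50_A then changes by S_A/S_B. If independent repeats, analyzed as logarithms, show that this factor departs from one, more collections are needed to see whether the ranking settles. An upstream marker, followed at each compound's EC80 from a stated time, shows whether onset differs.

The choice should rest on the resulting set of timed ratios, or on one ratio if the shifts match. Too little is known to predict drift from binding mode, so other members of each series need checking too.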